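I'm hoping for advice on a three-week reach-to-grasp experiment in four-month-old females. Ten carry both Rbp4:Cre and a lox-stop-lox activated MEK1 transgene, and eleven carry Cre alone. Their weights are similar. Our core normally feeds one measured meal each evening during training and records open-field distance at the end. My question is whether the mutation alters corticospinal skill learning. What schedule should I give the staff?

Tell them to skip the measured meals. This Cre line also targets liver, where activated MEK1 causes overgrowth, and routine mild restriction can be fatal to the mutants. Matching weights offer little reassurance because a heavy liver could conceal wasting. Confirm liver recombination and liver-to-body weight ratios in a few spare, age-matched animals.

Have staff supply sucrose pellets in the cage for at least a week, habituate for two days and shape for two. Each training day, they should pull chow from all mice 2-4 hours ahead, test once for 5 minutes, and return it immediately.

Support for this schedule is limited to males trained for about five days, so pilot it in females for the full three weeks. Begin with two hours, extending toward four only for healthy mice that seldom reach. Check that controls' successes per attempt rise. Staff should score body condition daily, suspend fasting and contact the veterinarian at any illness, and submit deaths for necropsy.

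Finally, low open-field distance may originate outside the brain, so it cannot establish corticospinal dysfunction.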